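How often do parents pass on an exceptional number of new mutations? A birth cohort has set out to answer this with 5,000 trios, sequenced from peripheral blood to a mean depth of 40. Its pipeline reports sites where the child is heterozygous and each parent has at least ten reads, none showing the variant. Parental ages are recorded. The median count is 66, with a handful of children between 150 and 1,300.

The standard approach treats the highest well-validated counts as germline hypermutation, but this assumes that an allele missing from a parent's blood was never there.

Let a fraction c of that parent's blood cells lack part of the haplotype the child received. At normal depth D, an allele on that segment yields about D(1 − c)/2 reads, so the Poisson probability of seeing none is exp[−D(1 − c)/2]. With D = 40 and c = 0.97, that is 55%. The intact homolog still supplies 20 reads, clearing the filter. Across megabases, hundreds of inherited alleles can thus be reported as new. They occupy half the child's reads, occur in other tissues and phase to one parent. What exposes them is their confinement to the lost segment. The procedure follows from this.

1. Mutations accumulate with age, so model the mean as b0 + b1 × father's age + b2 × mother's age by identity-link negative binomial regression. For N trios, refer studentized residuals to a t distribution on N − 3 degrees of freedom, requiring P < 0.05/N.

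2. Loss is local, so chart where each outlier's calls fall. This is the decisive step, and one crowded region is the warning.

3. Loss leaves one haplotype, so seek a parent whose heterozygous-to-homozygous ratio there is unusually low against other samples. Surviving normal cells should contribute sporadic alternate reads, found here among rejected calls. Reduced coverage indicates deletion, while copy-neutral loss should preserve depth.

4. The alleles are inherited, so resolve uncertainty by finding them heterozygous in another parental tissue. Unless filtered out, many should be known polymorphisms.

5. Other regions are unaffected, so mask this one. An age-appropriate remainder leaves no evidence of hypermutation.

6. Extreme counts can hide real outliers, so refit without artifactual or poor-quality trios.

Regional loss cannot explain dispersed excesses. For those, a significant one-parent excess relative to the usual 77% paternal share suggests germline origin, prompting review of signatures, preconception chemotherapy and biallelic repair defects. Even phasing with extra allele fractions under 0.4 suggests mutation after fertilization.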